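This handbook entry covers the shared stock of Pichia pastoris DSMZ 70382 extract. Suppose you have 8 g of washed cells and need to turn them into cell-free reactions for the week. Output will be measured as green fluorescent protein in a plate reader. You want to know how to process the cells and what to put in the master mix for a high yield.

1. Resuspend the cells in 8 mL of 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors, which limit protein degradation.
2. Beat with 0.5 mm zirconia beads, starting with two 15-second cycles. Work cold to preserve activity.
3. Remove debris at 1,500 g for five minutes, then 8,000 g for ten.
4. Do not gel-filter or dialyze, because this recipe is for crude lysate. Add yeast tRNA to 5 µg/mL and RNase inhibitor to 150 U/mL to support translation.
5. Power reactions with 40 mM fructose-1,6-bisphosphate (FBP), using 35% lysate and 7.6 mM magnesium acetate in your transcription and translation mix. This choice matters most. FBP gives about twice the yield of creatine phosphate with creatine kinase in crude lysate. Creatine phosphate wins in filtered lysate, so a screen there would point you to the wrong source for this stock.
6. Keep supplements out of the master mix. NAD lowers yield at 0.33 mM, and cyclic AMP and phosphate give no detectable gain, so omit all three.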